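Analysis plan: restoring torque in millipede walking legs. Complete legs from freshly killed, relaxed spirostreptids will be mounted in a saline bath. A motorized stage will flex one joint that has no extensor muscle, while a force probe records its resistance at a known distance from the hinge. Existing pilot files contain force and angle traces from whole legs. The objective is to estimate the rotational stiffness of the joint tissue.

Tissue stiffness will be estimated from open, isolated joints. Whole-leg traces may greatly overstate it, because a tight coxal opening can confine hemolymph, and the probe then also registers pressure created by the imposed flexion.

Torque will be calculated as perpendicular force multiplied by distance from the hinge, and stiffness as the slope of restoring torque against flexion angle. Each leg will undergo identical sweeps in three states: complete, without its coxa, and reduced to one joint with both adjoining segments cut open at their midpoints. Sweep order will be retained to reveal possible leakage.

The primary contrast is the change across these states. Torque that collapses with coxa removal and is negligible after isolation will be classed as probably hydraulic. Torque that persists will be classed as probably elastic, and remeasured after severing the ventral membrane with the dorsal hinge preserved.

This interpretation rests on sparse qualitative observations, and surgical damage could also lower torque. We will therefore cannulate additional legs and repeat the sweeps at several controlled pressures, including ambient.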